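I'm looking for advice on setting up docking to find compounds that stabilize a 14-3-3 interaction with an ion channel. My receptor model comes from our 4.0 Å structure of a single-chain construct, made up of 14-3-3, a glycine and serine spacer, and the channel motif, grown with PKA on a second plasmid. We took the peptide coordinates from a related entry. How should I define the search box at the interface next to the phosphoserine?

Most people would center the box on the modeled peptide, but that surface might be spacer. PKA can seemingly phosphorylate a spacer serine upstream of the motif's arginines, letting it bind reversed, and borrowed coordinates would conceal this. First, use an omit map to walk from the conserved C-terminal tryptophan, in any neighboring subunit, to the phosphate, counting residues. Too few along continuous density indicates a spacer site. Compare forward and reverse refinements of each candidate. Support for this scenario is scant, so if doubt remains, recrystallize with no spacer serines or threonines before docking.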